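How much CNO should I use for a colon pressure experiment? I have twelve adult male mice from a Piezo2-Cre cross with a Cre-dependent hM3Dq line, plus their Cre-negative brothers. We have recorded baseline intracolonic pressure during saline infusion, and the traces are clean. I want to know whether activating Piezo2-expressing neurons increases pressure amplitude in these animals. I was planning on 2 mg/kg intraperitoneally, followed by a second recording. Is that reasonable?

Best answer: Yes, go ahead with that plan.

The time to worry about this cross is when the animals are female. In females expressing hM3Dq throughout the Piezo2 lineage, ordinary CNO doses can kill, and neither steep dose reductions nor intrathecal injection has provided a usable window. Work in females needs the receptor restricted to colonic afferents from the outset. Your mice are all male, and males tolerate 1–3 mg/kg intraperitoneally, so you can use the animals you have without viral surgery.

Take a fresh baseline, inject 2 mg/kg, and record again within one to two hours using the same infusion settings. Treat the Cre-negative brothers identically to control for handling and for effects of CNO itself. Calculate each mouse's change in amplitude, then compare those changes between genotypes. Watch the animals after injection as you would with any drug.

Expect amplitude to rise in the mice that express the receptor. Report the result as a finding in males, since neither the response nor the tolerated dose can be assumed to carry over to females.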